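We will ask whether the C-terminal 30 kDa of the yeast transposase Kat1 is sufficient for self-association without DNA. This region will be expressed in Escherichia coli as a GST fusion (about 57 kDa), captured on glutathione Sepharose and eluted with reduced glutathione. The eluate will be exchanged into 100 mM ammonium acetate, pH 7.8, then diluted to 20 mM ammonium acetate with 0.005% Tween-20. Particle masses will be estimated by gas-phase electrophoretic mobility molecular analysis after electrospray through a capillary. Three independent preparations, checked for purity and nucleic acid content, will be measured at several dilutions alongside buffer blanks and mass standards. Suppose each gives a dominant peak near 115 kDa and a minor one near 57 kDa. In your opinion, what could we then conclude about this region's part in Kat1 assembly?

Let's follow one fusion molecule. As it folds in E. coli, its GST portion meets another GST and forms a stable dimer, whatever the Kat1 portion does. It binds the resin as a dimer and elutes as one. Nothing in our procedure removes the tag, and ammonium acetate at pH 7.8 with a trace of Tween is mild enough to preserve the pair. It therefore reaches the capillary already weighing about 114 kDa. For the peak to report on Kat1, GST would have to be mostly monomeric here, which is unlikely. The minor 57 kDa peak could simply reflect some dissociation during dilution or spraying.

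Our molecule might also share a droplet with an unrelated partner and dry into a false dimer. That effect shrinks with dilution, so a peak that stays dominant argues against it. A GST dimer, however, would survive those dilutions and pass our purity and nucleic acid checks.

We could conclude that the fusion is mainly dimeric, but not that the Kat1 region is sufficient for self-association. An inert passenger on GST would give the same result. Nor can we exclude self-association, since the two Kat1 regions could touch within the dimer without changing its mass. We should cleave and remove GST, or use a small monomeric tag, and repeat the dilution series, with GST alone for comparison. A persistent peak near 60 kDa or a higher multiple of 30 kDa, from material verified free of GST, would support self-association without DNA.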